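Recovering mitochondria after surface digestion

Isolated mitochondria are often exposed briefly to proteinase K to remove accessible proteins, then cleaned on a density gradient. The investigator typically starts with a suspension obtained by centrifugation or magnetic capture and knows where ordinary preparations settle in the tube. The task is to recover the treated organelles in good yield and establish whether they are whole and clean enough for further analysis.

Band position must be established afresh after digestion, because intact mitochondria can become denser. In Acanthamoeba, they move from the 25%/35% Percoll interface to 35%/50%. Fragments of other organelles probably buoy up untreated mitochondria until the protease severs their attachments. Collecting at the familiar level can therefore miss most of the sample. Searching higher on account of lost microbeads also fails, as the beads do not alter which interface is reached.

Begin by making 50% Percoll in 0.28 M sucrose from equal volumes of stock Percoll and double-strength buffer. Prepare 35% and 25% solutions from it with isotonic buffer. Layer 2 mL of 50%, 2 mL of 35% and 4 mL of 25%, giving starting densities near 1.10, 1.08 and 1.07 g/mL. The bottom layer is what catches the shifted band.

Wash the mitochondria free of inhibitors, and reserve some for an untreated gradient. Digest the remainder for 10 minutes at room temperature, using a dose that cleaves surface proteins but leaves intermembrane-space proteins protected. Chill, bring to 0.5 mM PMSF, and add two volumes of cold buffer containing inhibitors. Sediment for 6 minutes at 12,000 g and resuspend gently.

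Centrifuge the paired gradients for 60 minutes at about 42,000 g and 4 °C in a swinging-bucket rotor. Take about 2 mL from each main band by side puncture, which bypasses lighter material, and retain the other interface separately. Add 12 mL of isotonic buffer to each fraction and pellet for 10 minutes at 15,000 g.

Finally, compare mitochondrial and contaminant markers across the interfaces, and verify integrity by protease protection or electron microscopy. On micrographs, purity is mitochondrial area divided by total area of cellular material. Position alone establishes neither quality.

The evidence is confined to trophozoites of one strain, and the mechanism is inferred. Other preparations may not shift, which the untreated gradient will reveal.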